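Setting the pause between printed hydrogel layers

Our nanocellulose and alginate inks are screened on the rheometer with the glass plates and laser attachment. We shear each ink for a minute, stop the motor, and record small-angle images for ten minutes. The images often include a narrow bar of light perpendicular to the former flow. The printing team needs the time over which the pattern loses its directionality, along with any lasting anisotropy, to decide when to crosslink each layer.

Collect ink-free images at several lower plate rotations before fitting any decay. The glass or optics can produce the bar, including under crossed polarizers. A plate that stops on such a patch adds a steady signal, which a direct fit mistakes for lasting alignment.

1. Cover a full turn, including the stopping positions, because one blank can miss the responsible patch. Keep the beam, polarizers, exposure, and gain as for the ink so that images are comparable.
2. If bars appear, clean or choose a clear stopping position, then repeat. This preserves data that masking would discard.
3. Exclude remaining artifacts with one sector mask sized from the blanks. Treat its pixels as missing at all times, since a changing mask distorts the decay.
4. Extract azimuthal profiles from a constant ring beyond the beam stop, so that all frames probe the same length scale. If the peaks are hidden, report the relaxation time as unresolved.
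5. Keep bars that appear in no blank and reproducibly follow shear after cleaning and reloading, because inks can produce real ones.
6. File the blanks and mask with the result. Evidence on this artifact is sparse, so our own controls must justify each exclusion.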